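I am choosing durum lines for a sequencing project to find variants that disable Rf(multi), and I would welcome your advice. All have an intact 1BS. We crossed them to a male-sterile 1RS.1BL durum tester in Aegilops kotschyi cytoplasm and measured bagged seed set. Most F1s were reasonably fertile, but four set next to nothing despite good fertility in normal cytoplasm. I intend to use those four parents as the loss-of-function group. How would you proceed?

Grouping parents by F1 seed set is customary, but it can put working alleles in your defective group, whatever the normal-cytoplasm controls show. Restoration can return after one backcross without any increase in dose.

Before sequencing, pollinate those four F1s with the 1RS.1BL maintainer and score bagged heads on progeny that inherited 1B. Move any line that matches a single-dose restorer control into the functional group. Keep only those that remain sterile through additional backcrosses and with another tester. Evidence for recovery is thin, so let these crosses establish how your durums behave.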